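On a galactose plate, yeast making a growth-blocking enzyme fail to grow, and so can yeast making its "dead" mutant. Galactose drives expression so high that a trace of remaining catalysis probably suffices, making the chemistry seem dispensable.

In mammalian cells, the compound LDN-193189 is used to eliminate signalling through SMAD1/5 proteins. When the growth factor TGF-β is the stimulus, some signal escapes, so the pathway can seem less important than it is. Both tests mistake diminished for absent.

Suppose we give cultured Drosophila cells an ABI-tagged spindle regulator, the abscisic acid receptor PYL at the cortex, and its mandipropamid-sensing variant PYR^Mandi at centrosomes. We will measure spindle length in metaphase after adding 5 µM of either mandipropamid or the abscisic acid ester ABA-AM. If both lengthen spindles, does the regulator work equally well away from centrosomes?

Again, the conclusion needs a modified component to contribute nothing. The variant receptor matches the mutant enzyme or inhibited pathway, and concentrated ligand supplies the push. A little regulator reaching centrosomes could make location seem irrelevant.

In mammalian cells, 5 µM ABA-AM weakly recruits ABI to PYR^Mandi despite PYL, while mandipropamid doesn't detectably activate PYL. Suspect the same asymmetry in fly cells. Titrate ABA-AM around 200 nM, where mammalian cross-talk falls below 10%, measuring ABI at both sites. Then repeat the highest dose without PYR^Mandi. If the regulator really works from the cortex, spindles should still lengthen.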